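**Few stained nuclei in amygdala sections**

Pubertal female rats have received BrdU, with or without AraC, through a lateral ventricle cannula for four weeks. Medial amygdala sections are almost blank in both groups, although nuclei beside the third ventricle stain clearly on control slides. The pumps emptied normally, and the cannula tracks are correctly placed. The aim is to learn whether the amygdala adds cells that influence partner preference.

Do not conclude that new cells are absent. Limited evidence suggests that both drugs miss lateral progenitors when given ventricularly. Repeat with daily intraperitoneal BrdU (usually 50–200 mg/kg) in both groups, pumping only AraC or vehicle. Then check the inhibitor separately by calculating 1 − (mean AraC count ÷ mean vehicle count) for the amygdala and a periventricular region. If neither declines, check dose and delivery. If only the periventricular region declines, validate local infusion or change targets. Interpret behavior only once amygdala counts demonstrably fall.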